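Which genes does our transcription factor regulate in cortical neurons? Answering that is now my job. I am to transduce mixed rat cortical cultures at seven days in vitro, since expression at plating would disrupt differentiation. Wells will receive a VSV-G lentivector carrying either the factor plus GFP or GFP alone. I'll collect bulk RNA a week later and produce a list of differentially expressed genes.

The gene list depends on how many neurons receive the factor. Every untransduced cell contributes RNA that dilutes the response, so simply adding vector and sequencing could hide real targets. I can't move delivery earlier, and extra vector would eat into our stock.

Hyaluronidase given with the vector increases transduction in rat cortical cultures of this age. The gain in neurons specifically is secure at day 12, whereas at day 7 I can count only on more cells overall. I'll need a neuronal stain to see whether I'm gaining neurons or just glia.

First, I'll make a fresh solution of the bovine testicular enzyme, Type I-S. Sister wells will get our normal dose of GFP vector together with 0, 10 or 30 U/mL, and I won't change the medium for at least two days. Neither enzyme dose detectably adds to cell death when given alone. Going higher is out, as 100 U/mL kills cells in young cultures and 300 U/mL destroys most of the culture.

Three days after the addition, I'll score death. At seven days, I'll count surviving neurons and work out what fraction of them are green.

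That same day, I'll extract RNA from parallel wells. I can't assume that treated neurons are physiologically normal just because they survive. I'll compare expression across the enzyme doses, paying attention to stress genes, activity-dependent genes and our candidate targets.

If a dose gives usefully more green neurons without reducing survival or shifting that baseline, I'll use the lowest such dose in both the factor and control groups. If none does, I'll sequence cultures transduced without enzyme.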